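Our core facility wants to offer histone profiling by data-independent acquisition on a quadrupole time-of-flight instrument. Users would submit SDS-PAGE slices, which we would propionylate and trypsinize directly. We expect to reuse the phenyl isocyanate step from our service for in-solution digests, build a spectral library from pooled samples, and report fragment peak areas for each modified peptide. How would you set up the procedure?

Give the slices their own labeling conditions: fresh 5% phenyl isocyanate (PIC), 90 minutes, 37 °C. The customary hour with 1% reagent works for in-solution histone digests, but an appreciable proportion of gel-extracted peptides comes through it without a label. That split occurs in the tube, so changing the analyzer or acquisition mode cannot undo it. Less labeled precursor means weaker fragment peaks in your reports.

Start the procedure with two extractions, using 50% acetonitrile and then neat acetonitrile. State explicitly that formic acid is omitted, since protonated amines will not take the label. Have staff concentrate each extract until less than 3 µl remains, add water to 9 µl, and buffer at pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate.

The reaction belongs in a fume hood, as PIC vapor is toxic. For every batch, prepare a new mixture of 95 µl acetonitrile and 5 µl PIC. Dispense 3 µl into each 10 µl of peptides and keep the tubes at 37 °C for the full 90 minutes. Afterward, acidify each with 8 µl of 1% trifluoroacetic acid before desalting.

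Program a 50-minute separation running from 10 to 45% B, where B contains 80% acetonitrile and 0.1% formic acid. Compared with 0 to 35%, this does a better job of separating the labeled versions of H3 73–83.

When you search the pooled runs to build the library, enter PIC as a variable N-terminal addition of 119.0371 Da. Even the improved reaction can leave some peptide unreacted, and a library built with a fixed label would be blind to it.

Leave your in-solution service as it is, and use the 5%, 90-minute reaction for all submitted slices, including those pooled for the library.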